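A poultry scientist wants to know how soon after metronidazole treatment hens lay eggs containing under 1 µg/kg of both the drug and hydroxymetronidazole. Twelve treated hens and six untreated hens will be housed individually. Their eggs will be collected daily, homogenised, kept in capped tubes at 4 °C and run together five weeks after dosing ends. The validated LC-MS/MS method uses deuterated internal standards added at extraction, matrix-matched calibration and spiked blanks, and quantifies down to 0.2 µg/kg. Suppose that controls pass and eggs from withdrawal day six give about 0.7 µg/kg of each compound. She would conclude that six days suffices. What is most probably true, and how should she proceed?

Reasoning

The quantity of interest is the concentration when an egg is laid, whereas the instrument measures what remains at extraction. Day-six eggs will have spent about 29 days as refrigerated homogenate between those events.

The analytical risks are well covered. Deuterated standards and matrix-matched calibration handle recovery and ion suppression, untreated hens reveal interference, and 0.7 µg/kg is comfortably above the quantification limit. However, standards added at extraction and freshly spiked blanks cannot register anything lost beforehand. Every control could pass with degraded samples.

Such loss is plausible here. Nitroimidazoles can be reduced by microbes and by reactive constituents of biological material. Homogenising mixes nutrient-rich yolk into the white and weakens its antimicrobial defences, while 4 °C slows spoilage without stopping it. Capping prevents evaporation, but does not prevent these reactions. A loss of only 30 percent would turn 1.0 into 0.7 µg/kg, and the two compounds need not decay equally. Earlier eggs are also stored longest, so the shape of the depletion curve could be distorted.

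Biology offers little reassurance, because yolk accumulates over roughly ten days, and a day-six egg can contain material deposited during dosing. Variation between hens also matters if 0.7 is an average.

The more probable reading is that the measured values understate those at laying, and that at least one compound still exceeded 1 µg/kg on day six. The extent of loss is uncertain, but the margin is too narrow to accept six days.

She should freeze aliquots on the day of collection, ideally at minus 80 °C, and test storage stability by comparing portions of treated hens' eggs analysed fresh and after storage. If only refrigerated material remains, the collection should be repeated. The interval should be the day from which every hen's eggs stay below the threshold, although it would not authorise sale where metronidazole is prohibited in food animals.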